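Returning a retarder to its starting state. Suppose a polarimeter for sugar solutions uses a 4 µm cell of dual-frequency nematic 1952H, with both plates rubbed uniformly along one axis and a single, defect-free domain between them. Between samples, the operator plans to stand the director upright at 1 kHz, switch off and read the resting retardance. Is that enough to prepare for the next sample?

An existing square disclination grid can partly return after low-frequency drive is removed. That happens in dual-frequency cells with periodically rotating anchoring crossed at 90°, where erasure calls for sweeping down through the crossover, holding below it and inspecting with the field off. This retarder is uniformly rubbed and contains one defect-free domain, so it has no grid to erase. Ordinary drive is enough. Apply 1 kHz as planned, switch off, let the retardance settle and take the reading before loading the next sample.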